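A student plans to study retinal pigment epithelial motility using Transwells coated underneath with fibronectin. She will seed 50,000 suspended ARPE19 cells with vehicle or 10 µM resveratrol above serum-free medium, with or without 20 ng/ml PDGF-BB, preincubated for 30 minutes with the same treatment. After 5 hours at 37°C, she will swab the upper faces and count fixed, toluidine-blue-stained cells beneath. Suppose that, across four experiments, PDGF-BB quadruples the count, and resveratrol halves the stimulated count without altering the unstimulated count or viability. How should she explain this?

Let's start with what the filter assay needs. It was developed for leukocytes, which move as single cells, squeeze through pores and respond within hours. Counting the underside also assumes that arrivals stay attached. ARPE19 cells are epithelial, but once dissociated they crawl individually, respond to PDGF and adhere well to fibronectin. The fourfold response shows that they work in this format.

Could resveratrol simply weaken attachment, so that fewer cells remain to be counted? It would have to lose us about half the cells. But unstimulated cells need the same coating and survive the same swabbing and staining, so a general adhesion defect should roughly halve their count too, and it doesn't. We would need a defect confined to PDGF-stimulated cells. That is possible, but it would itself be interference with the PDGF response, and nothing here points to it.

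Could we be seeing a difference in cell number? Five hours is far too short for division to produce a twofold gap, and unchanged viability argues against killing. A brief exposure to 10 µM is also consistent with a signalling effect.

Now we can put numbers on the board. If the basal count is 1, PDGF gives 4, and PDGF with resveratrol gives 2. The PDGF-dependent increment drops from 3 to 1, so halving the total count means removing about two-thirds of the induced response.

She should conclude that resveratrol inhibits PDGF-BB-stimulated migration of ARPE19 cells while sparing basal motility and viability under these conditions. The likeliest explanation is that it dampens PDGF receptor signalling or the downstream pathways that drive movement. These counts don't identify the target, so if we wanted that next, we would measure receptor, Akt and ERK phosphorylation after stimulation.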